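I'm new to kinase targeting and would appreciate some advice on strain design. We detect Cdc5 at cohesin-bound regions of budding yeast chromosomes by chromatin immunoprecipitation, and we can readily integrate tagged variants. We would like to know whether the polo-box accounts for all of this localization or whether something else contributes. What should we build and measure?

Most people would start with H641A/K643M, since losing these phosphate-contacting residues cripples binding to phosphopeptides in vitro. Inside cells, expect it to remove only a third to a half of the signal. The remainder looks like another pathway, yet it still depends on the polo-box.

1. Make W517F/V518A/L530A your decisive allele. It disrupts the peptide-binding cleft and should leave almost nothing at cohesin. W517F/H641A/K643M is an alternative.
2. Express it from the native promoter, with a repressible wild-type gene to keep the strain alive. Arrest in G1, repress for about 30 minutes, and release into a G2/M block with repression maintained.
3. Assay several arm sites, since centromeres carry relatively little Cdc5. From ChIP/input values, compute (mutant − untagged)/(wild type − untagged).
4. Compare protein levels by western blot. Because misfolding remains possible, also mutate candidate priming residues in Scc1 in groups, checking that it still binds chromosomes.

The expected sizes are approximate and rest on one kinase and one partner, so run the double mutant alongside to see the difference yourself.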